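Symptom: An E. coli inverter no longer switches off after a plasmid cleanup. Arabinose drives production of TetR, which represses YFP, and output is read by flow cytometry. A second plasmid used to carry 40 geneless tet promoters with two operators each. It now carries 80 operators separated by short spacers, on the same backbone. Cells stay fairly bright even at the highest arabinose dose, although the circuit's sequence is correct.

Likely cause: The new array captures more TetR. Both inserts contain 80 sites, but bare operators sequester TetR more effectively than operators inside promoters, even promoters with no gene attached. Moderate sequestration can improve an inverter, whereas too much leaves insufficient repressor to switch it off.

Fix: Shorten the bare array.

1. Build versions with 10, 20 and 40 operators, using varied 10–30 bp spacers and a downstream terminator.
2. Confirm their lengths by restriction digest after passaging in a recA-deficient host.
3. Titrate arabinose for these, both 80-site plasmids and the empty backbone.
4. Fit output as αk + kKⁿ/(Kⁿ + Iⁿ), where I is arabinose concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Omit K for nearly flat curves.
5. Keep the shortest array that restores the off state and fold change you need. Inspect its histograms too, since these arrays tend to increase noise.

Evidence for this ranking covers few conditions and supplies no conversion factor, so let your titration set the replacement length.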